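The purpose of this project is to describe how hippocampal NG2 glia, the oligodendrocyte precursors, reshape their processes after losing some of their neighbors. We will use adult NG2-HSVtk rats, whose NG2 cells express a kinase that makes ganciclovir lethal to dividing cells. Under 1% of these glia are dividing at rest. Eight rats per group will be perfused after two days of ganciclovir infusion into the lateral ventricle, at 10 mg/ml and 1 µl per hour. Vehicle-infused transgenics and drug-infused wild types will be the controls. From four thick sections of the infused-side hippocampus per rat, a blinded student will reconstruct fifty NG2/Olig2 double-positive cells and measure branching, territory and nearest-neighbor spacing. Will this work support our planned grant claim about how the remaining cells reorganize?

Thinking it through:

With under 1% of NG2 glia dividing, two days of ganciclovir might seem likely to remove only a scattering of cells. But that figure describes undisturbed tissue. These glia maintain their territories through contact, and losing one prompts its neighbors to extend, migrate and enter the cell cycle. With drug still present, the replacements die too, recruiting further neighbors. The response being studied thus makes the responding cells vulnerable. If each death recruits two or three cells, successive rounds could enlarge the loss quickly, although two days allows only a few rounds.

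Drug supply is unlikely to restrain this. The pump delivers 10 µg per hour into cerebrospinal fluid that turns over at roughly 150 µl per hour, giving around 250 µM beside the hippocampus. Even after dilution in tissue, that is ample for kinase-expressing cells. Phosphorylated ganciclovir can also damage mitochondrial DNA, so resting cells may not be entirely spared. Depletion could be extensive, though results on this differ between labs, and the remaining cells could be poisoned or arrested. Their swollen or retracted processes would be mistaken for reorganization, and neither control combines kinase with drug to expose that.

Cannula injury and kinase-independent drug effects are covered by the controls. Pericytes also express NG2, but requiring Olig2 keeps them out of the reconstructions. Eight rats per group is reasonable with the rat as the statistical unit, provided fifty healthy cells can be found. If depletion is severe, those fifty would come mostly from poorly exposed margins.

As designed, I doubt this will support the grant claim. The extent of killing is uncertain, but there is a substantial risk of finding too few healthy survivors to describe. I would first run a small pilot with shorter and weaker infusions, measuring cell density and death markers to find an exposure that gives partial loss. I would then allow a brief drug-free interval before perfusion, so that the reconstructed cells are ones that can move into vacant territory without being killed for responding.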